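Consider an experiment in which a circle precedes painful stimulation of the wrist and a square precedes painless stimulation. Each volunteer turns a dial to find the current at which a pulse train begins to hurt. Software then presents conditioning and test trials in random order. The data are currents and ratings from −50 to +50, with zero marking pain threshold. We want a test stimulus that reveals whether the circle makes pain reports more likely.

Write the mean test rating as m = t − s + b. Here t is the calibration target, s is the reduction from delivering fewer pulses, and b is the increase on moving from self-adjustment to testing. Lost control, unpredictability and sensitization may all feed b, but their shares are unknown.

If ratings scatter normally with standard deviation σ, the painful fraction is Φ(m/σ), where Φ is the standard normal cumulative distribution. Ambiguity therefore requires m = 0. Reusing the dialled threshold gives m = b, and an excess of just two-thirds of σ makes about three quarters of trials painful.

So lower t and increase s. Calibrate five pulses to −5 or below with a neutral shape, then use one pulse for painless trials, seven for painful trials and at most three for tests.

Because b can exceed both corrections combined, pilot the randomized sequence. If well over half the tests hurt, try two pulses or −10. Neither is validated, so repilot, checking that seven pulses remain painful.

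Recalibrating between blocks follows drift but leaves b in place. Estimate conditioning from each volunteer's circle-minus-square difference at identical stimulation.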